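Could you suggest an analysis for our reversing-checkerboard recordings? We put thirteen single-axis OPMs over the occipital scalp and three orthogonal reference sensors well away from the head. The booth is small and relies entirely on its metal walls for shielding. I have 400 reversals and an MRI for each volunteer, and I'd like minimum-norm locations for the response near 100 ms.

A quick map made after reference regression alone could put the peak in the wrong cortex, because leftover environmental fields get fitted as brain activity. Its larger sensor waveforms might even make it look like the better analysis.

Filter, discard bad channels and regress the references, then make two copies of the data. Give one first-order homogeneous field correction by multiplying it by M = I − N pinv(N), with one unit sensor orientation in each row of N. For that copy, use ML in place of lead field L and whiten at rank ten, assuming all thirteen channels survive.

Be prepared for sensor waveforms about half as tall, and let SNR decide between the copies. Using the same trials, take the absolute difference between the mean around 100 ms and the prestimulus mean, and divide by the prestimulus standard deviation. Do this for sensors and sources. Choose correction if it wins across volunteers and peaks plausibly in visual cortex, where your array has good sensitivity.

The benefit is not established for every system, so ideally decide on half your trials and report from the rest.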